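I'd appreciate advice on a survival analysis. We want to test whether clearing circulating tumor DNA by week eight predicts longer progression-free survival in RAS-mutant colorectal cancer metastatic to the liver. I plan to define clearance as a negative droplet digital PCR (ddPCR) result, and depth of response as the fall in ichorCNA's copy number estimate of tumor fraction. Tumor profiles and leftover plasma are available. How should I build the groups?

Establish ichorCNA's floor before assigning anyone to a group. Run low-burden patient samples and several healthy samples outside your reference set, then plot scores against positive ddPCR allele fractions below about 5%. Some datasets flatten near 5%, while many keep falling. If yours flattens, deep responses will look partial, so calculate no fold changes from plateau values.

Next, revisit clearance. In this disease, some ddPCR negatives score above 5%, most likely because tumor DNA remains. At baseline and week eight, take negatives well above your floor and compute the chance of sampling no mutant copies, exp(−300 × input ng × expected allele fraction). Retest with more DNA if it is appreciable, then look for the tumor's copy number profile or a second mutation.

Group marker-supported cases with the ddPCR positives, and keep unmatched cases separate as unresolved. Call the remaining negatives "not detected," since even a zero score cannot establish clearance. Freeze these groups before viewing outcomes, and compare survival from week eight among patients still progression-free then.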